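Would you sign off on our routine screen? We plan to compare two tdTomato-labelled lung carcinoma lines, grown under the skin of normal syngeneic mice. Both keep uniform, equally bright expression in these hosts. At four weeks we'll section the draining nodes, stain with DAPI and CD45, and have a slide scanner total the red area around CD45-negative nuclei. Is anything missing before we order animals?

Most reviewers would ask about reporter silencing, but your lines' stable expression answers that. I am more concerned that you assign a long-lived protein to whichever nucleus lies nearest. When a label can move, its territory grows beyond that of the cells producing it. Plant biologists meet this when free mCherry passes from expressing root cells into their neighbours, creating a halo that resembles weak gene activity.

Your tumour is the bright source, and lymph offers a route to the node. Any halo there would be scored as cancer, so clean nodes could look invaded and the two lines more alike than they are.

With mammary tumours, tdTomato is retained on follicular dendritic cell networks, apparently in immune complexes, even when no tumour cells have arrived. These cells have large nuclei and lack CD45, so your scanner would accept them. I suspect that lung lines will do the same, and staining should settle it.

Before starting, add CD21/35 to mark the networks and IgD to outline the follicles. Mask red signal that traces the networks, and record how much that removes. Accept only intact, nucleated cells with red throughout the cytoplasm, checking those near follicles by confocal z-stack. Finally, collect when primary tumours reach a matched size, since at a fixed four weeks the faster grower could seem the better spreader.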